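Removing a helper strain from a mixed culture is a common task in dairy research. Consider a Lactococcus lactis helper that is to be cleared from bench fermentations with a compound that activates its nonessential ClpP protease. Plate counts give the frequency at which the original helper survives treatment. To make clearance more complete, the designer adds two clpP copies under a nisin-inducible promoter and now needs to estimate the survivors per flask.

Estimate survivors as cell number times the original single-copy frequency until pilot plating shows otherwise. At 10⁻⁶, a billion cells leave about a thousand. Cubing the frequency fails because ClpP subunits mix, and one assembly-defective missense variant can lock normal subunits into inactive complexes.

Compare ClpP abundance in both strains under four conditions: untreated, nisin, compound, and both. If treatment induces the native gene far above the inserts, expect strong resistance from native mutations and weaker resistance from insert mutations. Support for this pattern is limited and comes from another species, so verify it by sequencing each locus in survivors.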